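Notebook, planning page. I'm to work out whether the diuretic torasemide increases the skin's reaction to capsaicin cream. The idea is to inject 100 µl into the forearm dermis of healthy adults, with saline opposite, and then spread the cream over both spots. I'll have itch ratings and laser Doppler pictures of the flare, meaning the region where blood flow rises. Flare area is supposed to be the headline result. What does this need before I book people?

I need to know what torasemide does with no cream on top. Its relative furosemide, at 1 mg in healthy human forearms, gives around double the flare of saline without any itch or wheal. That result varies by lab, and I can't assume it carries over. But if it does, I would be calling a torasemide flare extra capsaicin sensitivity. Torasemide can also itch by itself, so my ratings need the same control.

I'll start a handful of people on just the two injections, noting itch and swelling separately. I'll scan 25 cm² at baseline and once a minute for ten minutes, count the connected area above each site's baseline mean plus two standard deviations, and take drug minus saline per person. A noisy answer means more people.

Equal flares with no itch or swelling would let me keep the plan. Failing that, my first attempt will be both injections with and without cream, plus a pH-matched vehicle, asking whether capsaicin enlarges the drug–saline gap. I'm booking the cream-free visits first.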